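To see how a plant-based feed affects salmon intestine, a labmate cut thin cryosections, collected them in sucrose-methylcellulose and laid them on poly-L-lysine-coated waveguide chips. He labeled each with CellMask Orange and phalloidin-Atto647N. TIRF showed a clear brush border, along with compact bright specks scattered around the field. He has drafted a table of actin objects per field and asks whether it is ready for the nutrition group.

The table is not ready, because it probably counts deposits of label. On waveguide chips, phalloidin used with CellMask produces dense specks that phalloidin alone does not. They sit where excitation is strongest, so they readily pass a brightness threshold. Ordering Atto565 in place of Atto647N would be wasted effort, as the pairing affects both.

He should cut neighboring sections onto different chips and never let them share a solution. After thoroughly washing out the pickup medium, he should give one phalloidin (about 1:100) and the other CellMask (1:2,000), in PBS for 15 minutes at room temperature. Sytox Green on both will supply nuclear landmarks. Since membrane dye also coats the chip, he should bleach that sample through the waveguide until the off-tissue glow settles before acquiring.

His existing brush borders remain interpretable, but the specks should be reported as probable co-staining artifacts and omitted. Nobody has established the mechanism or how far counts are inflated. He can test the explanation by imaging phalloidin with and without CellMask under identical settings.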